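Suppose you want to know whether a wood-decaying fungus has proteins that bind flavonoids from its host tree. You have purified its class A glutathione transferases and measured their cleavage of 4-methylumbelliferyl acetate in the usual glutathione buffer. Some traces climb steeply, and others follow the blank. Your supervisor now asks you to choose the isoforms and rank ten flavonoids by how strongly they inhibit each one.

Before you pick the steep traces, repeat the measurement with glutathione left out. Such enzymes can split this ester slowly on their own. Glutathione makes some faster and others undetectable, so your flat traces may belong to excellent candidates.

Use around two micromolar enzyme, watch for an hour, and check that a mock purification does nothing. Judge the two conditions separately, each against the same mixture lacking enzyme, and accept activity in either. Then rank your flavonoids by their inhibition constants in the glutathione-free reaction, where the suppressed isoforms can report too.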